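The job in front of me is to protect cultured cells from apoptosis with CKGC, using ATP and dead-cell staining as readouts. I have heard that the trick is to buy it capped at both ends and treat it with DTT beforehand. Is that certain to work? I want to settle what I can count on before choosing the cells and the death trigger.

Yes, it works against Fas in at least one human T-cell line. Protection appears at about 400 μM, and 600 μM holds ATP near the unchallenged level. The DTT step is needed for that ATP rescue.

I cannot promise the same elsewhere. Even in those cells, it is reportedly far weaker against necroptosis and mitochondrial apoptosis. Doses vary too, since just 20–50 μM capped peptide sustains embryonic mouse dopaminergic neurons without survival factors.

Nor has capping been shown to be better than leaving the ends free. There are reports of severe damage from uncapped CKGC, at unstated doses, but contaminants or oxidation products could be to blame. Still, simply sending a supplier the sequence would probably get me that material, and using it at the capped dose could hurt my cells. I will start from the form known to work:

1. I will request N-acetylation and C-amidation for both CKGC and its inactive serine counterpart, and look for both modifications on the paperwork.

2. I will give each 30 minutes at 37°C with DTT in water. The stated amounts, 4.5 μM during treatment and 0.2 μM on the cells, are much too small to reduce most of the peptide and may contain a unit error. My controls will get whatever final amount my treated wells get.

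3. Before relying on any uncapped stock, I will expose unchallenged cells to 10–600 μM, using the preparation, medium, density and duration of the real assay. Both readouts will be compared with vehicle of equal pH and DTT.

4. If my working dose leaves viability at about nine-tenths of vehicle or above, I will test protection. Otherwise I will put that stock away and repeat the check with fresh capped material.

My first run will use Fas-challenged T cells and capped, pretreated peptide at 400 and 600 μM.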